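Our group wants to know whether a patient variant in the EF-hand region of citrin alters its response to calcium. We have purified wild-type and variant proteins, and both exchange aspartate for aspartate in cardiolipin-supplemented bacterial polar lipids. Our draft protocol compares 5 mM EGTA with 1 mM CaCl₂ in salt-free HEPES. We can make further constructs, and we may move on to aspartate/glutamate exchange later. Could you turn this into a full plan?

First establish whether the wild type responds at all when magnesium is present. Your draft deprives anionic lipids of counter-charges in one arm, which can shut down uptake. Both proteins could then look calcium-dependent regardless of their EF-hands.

Begin by cleaning the buffers with 3 g/L Chelex, adding magnesium only afterwards. ICP-MS, if available, will show how much calcium remains. Remove protein-bound metal with a 30-minute incubation in EGTA and EDTA at 50 mM each. Exchange into 5 mM EGTA without EDTA, which would sequester magnesium.

Reconstitute in 5 mM EGTA plus roughly 3 mM ultrapure MgCl₂, and never omit magnesium during gel filtration or washing.

Prepare two assay solutions, each with 20 mM HEPES at pH 7.4, 5 mM EGTA and about 1.5 mM free Mg²⁺. For the one without calcium, add the desired free magnesium to the bound amount, which is total EGTA × free/(Kd + free). Choose the apparent Kd for your temperature, pH and ionic strength. Give the other about 6 mM CaCl₂, leaving 1 mM free, and restore its pH. Its EGTA is saturated, so nearly all the magnesium you add stays free.

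Take two more constructs through this procedure. The bare transport domain reveals effects that bypass the sensor. Should it fail without calcium, titrate magnesium to a plateau and match that level in both solutions. The second is a properly folded mutant with its calcium-coordinating residues changed to alanine. If it is fully active, magnesium or leftover calcium is unlikely to be activating citrin through that site.

Divide initial rates by the moles of protein in the vesicles, because the variant may incorporate differently. Regulation requires a wild-type response that both controls lack. Expect that citrin may show none.

This approach rests on low-salt self-exchange by one carrier. Your later aspartate/glutamate assays will be electrogenic and will also need a controlled membrane potential.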